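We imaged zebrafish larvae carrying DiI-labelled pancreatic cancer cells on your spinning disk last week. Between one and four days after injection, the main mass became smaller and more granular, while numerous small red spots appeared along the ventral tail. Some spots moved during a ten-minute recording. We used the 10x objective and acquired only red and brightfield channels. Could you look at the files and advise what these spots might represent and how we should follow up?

My best guess is that many of the spots are macrophages carrying DiI from dead tumour cells, along with free labelled debris. I can't open your files here, so this rests on your description. A shrinking, granular mass suggests cell death, and the ventral tail contains the caudal haematopoietic tissue, which is rich in phagocytes and traps circulating material. Live tumour cells lodge there too, but red and brightfield at 10x cannot reliably distinguish them, so I wouldn't score these as metastases yet.

In your existing images, compare the spots with cells in the earliest graft. Intact tumour cells are usually around 10 to 20 µm across, while specks of a few microns suggest fragments or phagocyte vesicles. Slow crawling over ten minutes favours leukocytes, and rapid movement suggests material carried in the blood. Check for tail signal at the first time point too, since that may reflect accidental injection into the circulation.

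If you have fixed larvae, stain with a human-specific nuclear or mitochondrial antibody and DAPI, adding L-plastin for leukocytes or cleaved caspase-3 for the main mass. Methanol and strong detergent can remove DiI, so image it beforehand and use fixable CM-DiI in future.

For the next run, use tumour cells expressing a nuclear fluorescent protein, with a far-red membrane dye, in a macrophage reporter such as mpeg1:mCherry. Green nuclei would suit that combination. Image a few hours after injection and then daily, to distinguish steady loss from growth followed by a late drop, taking 20x or 40x stacks at 1 to 2 µm steps. Add a 30-minute recording at one frame per minute. A control group given labelled, freeze-thaw-killed cells will show what debris alone produces.

Count only spots with an intact tumour nucleus as disseminated cells. If few qualify, work on graft survival by aiming for over 90% viability at injection, reducing the dye concentration, and incubating at about 34 °C. If you injected the yolk, try the perivitelline space, since cells that dwindle in yolk may grow there. This varies between labs and lines, so compare both sites with your own cells.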